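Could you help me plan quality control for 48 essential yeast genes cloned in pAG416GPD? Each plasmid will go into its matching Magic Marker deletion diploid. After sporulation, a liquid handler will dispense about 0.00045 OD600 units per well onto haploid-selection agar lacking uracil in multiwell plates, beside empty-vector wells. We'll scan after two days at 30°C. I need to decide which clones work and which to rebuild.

Don't rebuild on the strength of an empty well. This selection can miss roughly one real rescue in three, and even yeast's own genes can be missed. Labs get different results, so calibrate yours against tetrads.

Take a few failing clones and spot them again, also trying more cells and longer incubation. Include empty vector and a trusted copy of each native gene. In parallel, put the same plasmids into ordinary heterozygous deletion strains, sporulate, dissect on YPD and allow about a week for growth.

Empty vector should leave no more than two survivors per tetrad. A working clone gives some tetrads with three or four. Count any spore, however small, that grows on G418 and fails on 5-FOA, since it has the deletion and needs the plasmid.

If a spotting condition matches the tetrads and the native controls pass, adopt it and dissect the important failures. Otherwise, dissect all failures. Rebuild a dissected clone when both controls behave and many wild-type spores grow without uracil, yet no deletion spore is rescued.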